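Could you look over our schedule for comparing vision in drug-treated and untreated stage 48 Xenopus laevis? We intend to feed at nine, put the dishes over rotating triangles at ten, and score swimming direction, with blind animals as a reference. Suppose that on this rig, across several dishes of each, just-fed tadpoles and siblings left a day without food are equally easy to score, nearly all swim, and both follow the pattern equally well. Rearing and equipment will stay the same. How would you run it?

Keep the nine o'clock feed. Bench experience with this test is that satiated tadpoles often swim too little to score, and a 24-hour fast is a workable way around that. It has never been established as a requirement, though. With fed and unfed siblings performing alike on your own rig, you have no shortage of swimmers for a fast to remedy.

Give treated, untreated and blind animals the same meal at the same interval before testing. Put three to five in each 15 cm dish of 0.1× Marc's Modified Ringer's solution, and run the triangles around the outer part at 18 degrees per second. After 15 minutes, record each animal as clockwise, counterclockwise or other, meaning motionless, crossing the center or colliding. Reverse the rotation, score again 15 minutes later, and average the two phases.

Judge both groups against the blind reference, since some blind tadpoles go with the pattern anyway, and don't read stillness as lost vision. Go ahead with fed animals on the schedule you propose.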